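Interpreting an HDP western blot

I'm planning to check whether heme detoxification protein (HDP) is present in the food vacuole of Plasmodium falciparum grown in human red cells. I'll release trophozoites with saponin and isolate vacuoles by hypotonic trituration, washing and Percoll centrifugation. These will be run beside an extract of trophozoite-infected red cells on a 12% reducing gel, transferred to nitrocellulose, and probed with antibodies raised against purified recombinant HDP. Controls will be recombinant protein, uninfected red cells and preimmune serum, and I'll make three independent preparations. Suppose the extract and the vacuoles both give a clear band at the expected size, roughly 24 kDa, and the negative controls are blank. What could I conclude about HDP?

Your band reports antibody binding to a protein of about 24 kDa. Haem can generate chemiluminescence, and vacuoles contain abundant globin, but those signals would mainly run at the dye front or near 16 and 32 kDa. The blank preimmune and uninfected-cell controls argue against both, while the recombinant standard supports the band's identity.

If vacuoles contained no HDP, could carried-over cytosol still supply the band? Saponin removes the host cytosol, trituration releases the parasite cytosol, and washing and Percoll then dilute the soluble remainder greatly. You would expect a positive extract with a faint or blank vacuole lane. A clear band at sensible loading would require substantial contamination, such as many unbroken parasites, which is unlikely in three properly triturated preparations. Reprobing for a cytosolic enzyme such as parasite lactate dehydrogenase would document this easily.

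You could reasonably conclude that trophozoites express HDP and that apparently full-length HDP is present in their food vacuoles, as judged by fractionation. The blot would not tell you what proportion is there, whether it is free in the lumen or bound to membrane or haemozoin, how it arrived, or whether it is active.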